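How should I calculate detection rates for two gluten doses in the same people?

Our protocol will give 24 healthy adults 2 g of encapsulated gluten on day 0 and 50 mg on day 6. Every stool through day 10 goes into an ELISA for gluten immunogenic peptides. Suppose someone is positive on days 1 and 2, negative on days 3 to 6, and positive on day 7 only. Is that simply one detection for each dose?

Scoring it that way could inflate your 50 mg rate by crediting the small capsule with the large dose's peptides. Excretion after 2 g often stops and restarts. It usually fades within a few days, yet a minority of people test positive about a week on, occasionally after a run of negatives. Their concentrations can look just like a response to 50 mg. Gluten held in the gut is one possible reason, and unnoticed gluten in food is another.

Score your data like this:

1. Write down the time from both doses to each positive stool.
2. Apply provisional windows of 0.5 to 8 days after 2 g and 0.5 to 3 days after 50 mg. On your calendar, the second window runs from day 6.5 to day 9.
3. If someone's only positives in that window come by day 8, record "indeterminate, possible carryover". Your example belongs here, despite its four negative days.
4. Count a positive after day 8 and up to day 9 as detected under these windows. With no positives, record "not detected".
5. Report (detected + indeterminate)/24, followed by detected/24.

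Your windows overlap so much that those figures could be far apart. As you haven't started, the most useful change is to give the smaller dose first. Whatever the order, provide gluten-free meals, homogenise each stool, assay two or more aliquots, and run parallel urine tests to help spot dietary slips. Results will be intermittent even so.

If the order is fixed, test the spacing, since no washout is known to be long enough. Leave out the 50 mg capsule for some volunteers, test all their stools through day 9, and confirm positives with a new aliquot. A handful of people can miss an occasional rebound, so if all are negative, continue but still publish both rates. If any are positive, go over what they ate and try moving the second dose to day 14.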